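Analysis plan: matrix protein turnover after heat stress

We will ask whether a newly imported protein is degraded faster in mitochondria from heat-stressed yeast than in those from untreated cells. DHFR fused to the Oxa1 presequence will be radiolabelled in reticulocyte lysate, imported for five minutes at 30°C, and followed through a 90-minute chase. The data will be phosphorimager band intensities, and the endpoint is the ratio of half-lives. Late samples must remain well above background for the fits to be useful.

The half-lives depend on strong initial loading, so the precursor will stay in its lysate. Precipitating it with ammonium sulfate and dissolving it in 8 M urea would unfold DHFR, but can reduce import driven by a strong presequence like Oxa1's. The likely cause is loss of lysate targeting factors such as TOMM34.

1. We will keep the translation undiluted until use, because this precursor can aggregate within minutes in warm buffer without mitochondria.
2. We will prewarm about 50 µg of mitochondria per sample, with Tom70 intact, for ten minutes at 30°C in import buffer containing 2 mM ATP and 2 mM NADH.
3. Lysate will go in last, with immediate mixing. Starting at 1% by volume, we will titrate lysate and mitochondria until imported signal plateaus.
4. The pulse will end with tenfold dilution into ice-cold 0.6 M sorbitol, 20 mM HEPES-KOH, pH 7.4.
5. External protein will be digested with 100 µg/ml proteinase K for 30 minutes on ice. A control without membrane potential will reveal folded DHFR that survives outside.
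6. Efficiency will be calculated as (protected mature signal ÷ total input precursor signal) × (methionines in precursor ÷ methionines in mature protein).
7. Because evidence on denaturation covers few fusions, a pilot will compare untreated and denatured portions of one translation at our pulse length and temperature. Absolute protected signal will decide, since it also reflects precipitation losses. Urea will be used only if it wins.
8. If loading is poor, we will spin diluted precursor without mitochondria at 30,000g for 15 minutes and look for pelleted aggregates.
9. For the chase, we will inhibit the protease, reisolate the mitochondria and return them to warm buffer. Background-corrected mature signal will be normalised to time zero. Where decay is exponential, we will fit the rate constant k and compare half-lives, calculated as ln(2)/k.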